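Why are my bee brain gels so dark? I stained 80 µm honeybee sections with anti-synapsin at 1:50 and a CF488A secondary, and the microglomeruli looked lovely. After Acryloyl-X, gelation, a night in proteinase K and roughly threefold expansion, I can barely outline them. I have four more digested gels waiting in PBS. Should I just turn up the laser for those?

Restain those four before expanding them. Processing costs fluorescence, and threefold swelling dilutes what remains 27-fold, while extra laser power speeds bleaching. Overnight digestion can still leave antibodies something to bind, so a second round can brighten the image substantially. Wash the protease out well with PBS, then incubate in anti-synapsin at 1:50 for two days at 4 °C. Wash, add secondary at 1:250 for another two cold days, wash and expand. The evidence is qualitative, so leave one gel as it is and compare at identical settings.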